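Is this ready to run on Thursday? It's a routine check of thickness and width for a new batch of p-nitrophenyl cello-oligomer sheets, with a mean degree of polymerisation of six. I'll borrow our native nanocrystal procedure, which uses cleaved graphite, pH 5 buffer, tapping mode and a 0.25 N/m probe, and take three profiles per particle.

Not quite, because you're carrying a mounting method over to a differently built material. A surface that suits one particle may reorganise another, or collect only part of its population.

Here graphite gives soft, circular features that the probe follows badly. They're only about 0.5 nm lower than the rigid sheets seen on mica, so you would trust the images and might reject a good synthesis for its shape.

Use hydrophilic mica for these sheets, and start on Wednesday. Put 60 µL of a 4 mg/mL suspension in water on 1 cm², freshly cleaved, and air-dry for 16 hours. Rinse, then rehydrate with 50 mM sodium acetate, pH 5.0. Same-day dilute adsorption hasn't been tried against this recipe. Keep your probe, use low force, and look for isolated sheets about 4 nm thick.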